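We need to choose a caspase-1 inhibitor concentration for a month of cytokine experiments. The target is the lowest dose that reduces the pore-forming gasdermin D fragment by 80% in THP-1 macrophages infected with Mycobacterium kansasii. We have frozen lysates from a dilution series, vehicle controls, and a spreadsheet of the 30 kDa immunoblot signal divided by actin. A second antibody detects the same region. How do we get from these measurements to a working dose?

The dose comes from the fraction of canonical fragment remaining, so derive what the spreadsheet measures. Mycobacterial infection of THP-1 cells can yield two fragments at 30–32 kDa, both detectable by different antibodies. Call their actin-normalized signals C, for canonical, and X, for unassigned. One box records C + X, inflating C by a factor of 1 + X/C.

At dose d, relative to vehicle:

Apparent fraction remaining = [C(d) + X(d)]/[C(0) + X(0)].

Suppose the signals start equal and the drug leaves X unchanged. Eliminating C would then look like 50% inhibition, and no dose would meet your target. Evidence for the second fragment is sparse and its protease is unknown, so measure it separately instead of assuming a correction.

Treat differentiated THP-1 cells with 100 ng/mL LPS for four hours, followed by 20 µM nigericin for 30 minutes. Run this reference alongside the series on a 12% Bis-Tris gel, resolving 1–2 kDa differences. Take C from the co-migrating band alone, then calculate:

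Inhibition = 1 − C(d)/C(0).

Choose the lowest dose that reproducibly reaches 0.80.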